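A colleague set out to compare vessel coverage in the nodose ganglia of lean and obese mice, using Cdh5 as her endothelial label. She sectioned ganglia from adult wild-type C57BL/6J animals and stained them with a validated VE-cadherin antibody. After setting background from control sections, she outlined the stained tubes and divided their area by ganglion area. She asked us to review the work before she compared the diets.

Average her measurements within each mouse and compare the diet groups as planned. Cdh5-based labeling becomes misleading in this ganglion when it comes from constitutive Cdh5-Cre (JAX 033055), which permanently switches on a reporter in nearly all nodose and dorsal root ganglion neurons, probably during embryonic development. Her mice are wild type, and her antibody detects the protein present when the tissue was fixed. Nothing in this experiment records earlier promoter activity. The stained tubes can be read as vessels, and her area measurement is appropriate.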